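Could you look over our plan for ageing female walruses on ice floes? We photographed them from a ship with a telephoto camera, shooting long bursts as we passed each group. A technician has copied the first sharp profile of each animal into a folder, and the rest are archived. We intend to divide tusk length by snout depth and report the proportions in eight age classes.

Retrieve the archived bursts before measuring. A convincing profile can hide a tusk leaning toward or away from the lens, which shortens its image and makes the animal seem younger. You usually need neighboring exposures to notice the lean.

For every walrus, including those whose picture looks fine, step through the sequence and choose the exposure with the tusk most nearly perpendicular to your line of sight. Calculate your ratio there. Ages 2, 3, 4–5, 6–9, 10–15 and over 15 begin at 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13. Identify calves and yearlings by body size, and give unmeasurable animals a broad class by eye, since omitting them loses the youngest disproportionately.

Be prepared for about a third of your fine assignments to change, against perhaps one in twenty using 0–2, 3–5 and 6+ years. Those figures have thin support, so score a subsample from both folder and archive to learn your own rates. Where only one exposure exists, use the three broad classes and say that ages probably run low.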